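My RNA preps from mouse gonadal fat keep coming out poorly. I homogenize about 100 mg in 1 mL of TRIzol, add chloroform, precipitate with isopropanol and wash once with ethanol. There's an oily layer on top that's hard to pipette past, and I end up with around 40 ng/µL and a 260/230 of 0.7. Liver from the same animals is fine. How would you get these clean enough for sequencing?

The main problem is probably lipid carrying through the extraction, with residual guanidine and phenol causing the low 260/230. Fat yields far less RNA than liver, so the same carryover looks much worse. I'd remove the fat before adding chloroform and finish on a column.

- Homogenize about 100 mg of frozen tissue thoroughly in 1 mL of TRIzol without letting it thaw first. Use 1.5 to 2 mL for very fatty pads, and leave it for five minutes at room temperature.
- Spin at 12,000 g for 10 minutes at 4°C. Go through the fat layer with a fresh tip or needle and move the pink liquid to a new tube. Repeat if any oil follows.
- Add 200 µL of chloroform per mL of TRIzol, shake and spin for 15 minutes. Take only about 400 µL of the aqueous phase per mL, and extract it again with an equal volume of chloroform.
- Mix with an equal volume of 70% ethanol and load onto a silica RNA column. Treat with DNase on the column, add an extra final wash, spin dry and elute in 30 µL.

Without columns, precipitate with isopropanol and 10 to 20 µg of glycogen, then wash three times with 75% ethanol. Spin briefly and remove the last drops with a fine tip before a short air dry.

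Your existing preps are probably salvageable with a cleanup column, or by reprecipitating with a tenth volume of 3 M sodium acetate and 2.5 to 3 volumes of ethanol. A few micrograms per 100 mg is normal for fat, and 40 ng/µL is enough for most library kits if it's real. Phenol inflates NanoDrop readings, so check by Qubit.

Try two spare samples first, aiming for a RIN of at least 7 to 8 and a 260/230 near 1.8 or above, although clean, dilute RNA can read lower. Then process all the sequencing samples the same way.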